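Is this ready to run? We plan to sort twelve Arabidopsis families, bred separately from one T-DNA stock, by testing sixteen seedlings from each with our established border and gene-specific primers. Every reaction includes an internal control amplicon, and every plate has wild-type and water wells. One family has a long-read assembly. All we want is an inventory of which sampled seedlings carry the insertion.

Failed extractions posing as negatives are the obvious risk, but your internal control will expose them.

What catches my eye is the use of one short marker across separately bred relatives. Identical bands can conceal different surroundings, and families sharing a T-DNA may differ by a large neighbouring duplication, probably handed down from a mixed stock. That causes trouble when someone extends one family's sequence to the others, or attributes their growth differences to the intended mutations.

Your inventory does neither. A seedling with the insertion and a duplication is a carrier, as is one with the insertion alone, and the border reaction rightly scores both as positive. Your families could well differ in structure without changing a single entry.

Run the plates as designed, and record each seedling with the expected border band as carrying the insertion.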